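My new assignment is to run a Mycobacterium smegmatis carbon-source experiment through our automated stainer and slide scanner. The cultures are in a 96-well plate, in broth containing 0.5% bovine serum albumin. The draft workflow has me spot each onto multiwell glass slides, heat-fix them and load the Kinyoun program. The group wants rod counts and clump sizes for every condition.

These spots are still broth smears, so heat and albumin alone will let many cells escape during the machine's rinses. The scanner cannot count those. I need UV-C to set the albumin into a film that grips them. After air-drying and 2 hours at 65°C, my slides will go face up, without lids, into a crosslinker for 10 minutes at roughly 3.5 mW/cm². This setup is untested, so I will compare shielded slides, look for faded rods in sparse spots, and scan sterile broth for false detections.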